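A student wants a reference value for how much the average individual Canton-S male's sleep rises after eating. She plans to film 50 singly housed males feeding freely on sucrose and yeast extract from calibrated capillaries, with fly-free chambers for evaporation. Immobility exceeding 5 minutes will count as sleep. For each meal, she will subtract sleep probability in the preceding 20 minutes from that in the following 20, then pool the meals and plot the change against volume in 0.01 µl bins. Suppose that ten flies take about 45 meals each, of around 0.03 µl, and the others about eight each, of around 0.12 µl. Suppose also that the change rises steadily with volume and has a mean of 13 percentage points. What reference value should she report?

The pooled mean describes the average meal, whereas she wants the average male. Those would agree if all flies ate equally often, or if feeding frequency were unrelated to the sleep response, so does the unequal weighting matter here?

The ten frequent feeders contribute about 450 meals and the other forty about 320. Thus 20% of the flies supply roughly 58% of the data. Their meals are also a quarter of the size, and smaller meals are followed by smaller rises in sleep. Pooling therefore pulls the mean below that of the average fly.

We can estimate by how much. Mean volume across all meals is about 0.067 µl, but giving each fly equal weight yields (0.2 × 0.03) + (0.8 × 0.12), or about 0.10 µl. If the sleep change were proportional to volume, 13 points would become roughly 20. That is only an illustration, since a steady rise need not be proportional. The volume plot also largely compares two kinds of fly, so it does not by itself show that a given fly sleeps more after a larger meal.

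She should average the changes within each male, then report the mean of those 50 values with a confidence interval based on 50 flies. The reference value is that per-fly mean, which will be above 13 percentage points and perhaps around 20.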